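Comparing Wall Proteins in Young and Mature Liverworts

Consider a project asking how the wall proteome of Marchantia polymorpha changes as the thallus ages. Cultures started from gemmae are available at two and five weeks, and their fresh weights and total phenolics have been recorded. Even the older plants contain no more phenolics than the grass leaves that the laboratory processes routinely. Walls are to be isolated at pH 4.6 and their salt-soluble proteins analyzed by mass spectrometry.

Success depends chiefly on what is in the buffer when the cells rupture. Mature Marchantia can brown severely where grasses with comparable phenolic totals do not. The oxidation products can bind proteins, and the color persists through gel filtration. Dithiothreitol (DTT) alone gives inadequate protection, so it is supplemented with tris(2-carboxyethyl)phosphine (TCEP), which retains activity at low pH.

Prepare 5 mM sodium acetate with 0.4 M sucrose and about 1% polyvinylpolypyrrolidone. Just before homogenization, add 10 mM TCEP, 20 mM DTT and protease inhibitors, then correct the pH to 4.6. Blend cold, purify through increasing sucrose concentrations, and wash, grind and dry the walls. Extract twice each with 0.2 M calcium chloride and 2 M lithium chloride, and desalt.

Use the same buffer for both ages. Older thalli yield roughly a quarter as much protein per gram, so rehearse with them, looking for a light brown extract and reproducible gel bands. The evidence for TCEP is mainly visual, and an increase in identifications has not been demonstrated.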